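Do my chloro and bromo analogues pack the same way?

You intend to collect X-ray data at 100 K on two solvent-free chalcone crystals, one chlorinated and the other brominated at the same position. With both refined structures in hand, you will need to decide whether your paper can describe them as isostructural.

Default comparisons can pass a partial match. XPac may declare 3-D similarity using alternate molecules, while Mercury's 15-molecule cluster may cover just one double layer of these long molecules.

Run XPac on the common core, then overlay 20 molecules in Mercury (molecular differences allowed, tolerances 20% and 20°). Increase to 30 if the cluster stays inside a double layer. This is workable for chalcones, though neither size is guaranteed, so view both results. Write "isostructural" only if XPac includes every molecule and the complete overlay holds beyond a double layer.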